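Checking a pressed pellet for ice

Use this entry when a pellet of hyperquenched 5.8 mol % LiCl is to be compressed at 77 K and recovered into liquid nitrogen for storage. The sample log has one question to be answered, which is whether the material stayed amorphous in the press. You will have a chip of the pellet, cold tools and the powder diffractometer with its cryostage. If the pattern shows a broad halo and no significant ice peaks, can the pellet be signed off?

Yes, one cold pattern answers this question.

This glass causes trouble when someone wants to name the process by which its density changes. Its compression step, large halo shift and exotherm near 140 K look like water's polyamorphic transition, although it apparently only relaxes. Labs have reached differing results, so anyone making that assignment should check their own pressure-annealed glass against water for loss of the lower glass transition on first heating, and confirm with diffraction during warming. A large rescan step at 140 K would not suffice.

The log asks only whether crystals formed, and ice gives sharp reflections however the glass densified. Follow the normal procedure.

1. Cool the stage, holder and tools to near liquid-nitrogen temperature. Contact with a warm surface can alter the chip, so that it no longer represents the pellet.
2. Powder and mount the chip under liquid nitrogen, removing any metal wrapping. Leftover metal adds sharp lines of its own.
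3. Transfer quickly and evacuate the chamber. Take the greatest care here, because frost or accidental warming can put ice peaks into the pattern of a good pellet.
4. Keep the stage cold and scan across the main halo and the positions of the strong ice reflections. Include those of the high-pressure ices, since crystals grown in the press need not be ordinary ice.
5. Compare any sharp lines with an empty-holder pattern and with ice references. This separates the mount's contribution from the sample's. If you suspect frost, repeat with a fresh chip.
6. Save the pattern with the stage temperature and compression history, so that the next user knows exactly what was examined.

When the pattern has a halo and no significant ice peaks, enter "amorphous after compression" in the log and put the pellet into storage.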